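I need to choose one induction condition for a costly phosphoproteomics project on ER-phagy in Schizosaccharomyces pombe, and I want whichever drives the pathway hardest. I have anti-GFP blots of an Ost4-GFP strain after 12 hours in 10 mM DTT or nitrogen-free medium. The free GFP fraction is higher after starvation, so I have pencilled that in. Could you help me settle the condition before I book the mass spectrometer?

Hold the booking, because those blots could send you to the weaker inducer. GFP is released only when the reporter both reaches the vacuole and is digested. DTT can inhibit that digestion, so delivered ER gets scored as undelivered, possibly enough to reverse your ranking. Another reporter or a loading control would not reveal this.

Make the choice this way:

1. Prepare untreated, 10 mM DTT and nitrogen-free cultures from one starter per strain. Sample at 12 hours and at your intended harvest time.
2. Measure capture in fsc1Δ cells, where autophagosomes accumulate because fusion with the vacuole is defective. Fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy.
3. Count double rings, meaning autophagosomes enclosing a membrane ring, in more than 50 cells per condition. Keep one cell-selection rule and report double rings per cell. Total autophagosome counts would include bulk autophagy.
4. Repeat in fsc1Δ yep1Δ, since ER origin is only inferred from appearance. Labs disagree about how selective this deletion is, so losing double rings supports specificity only if ordinary autophagosomes persist under the same treatment.
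5. Measure delivery in fusion-competent cells carrying Ost4-GFP and the vacuole marker Cpy1-mCherry. After background correction, divide vacuolar GFP by whole-cell GFP and subtract the untreated value. This ratio is unvalidated and sensitive to vacuolar pH, so read it alongside the counts.
6. Choose the condition with greater capture and delivery. Report the blots separately, with an autophagy-null control, as evidence of processing.

If DTT leads under the microscope but trails on the blot, suspect impaired degradation. Evidence for such a reversal is thin, and its cause is unproven, so starvation may still win at your dose and time. Let these measurements decide which samples you send.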